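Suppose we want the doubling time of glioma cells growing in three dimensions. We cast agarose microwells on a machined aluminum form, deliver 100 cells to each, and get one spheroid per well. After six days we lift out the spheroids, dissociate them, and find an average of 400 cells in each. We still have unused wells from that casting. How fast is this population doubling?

Most people divide 400 by 100, get two doublings and answer three days, which assumes that every delivered cell joined the spheroid. Yet releasing the form can leave ragged walls, even if the metal is polished or coated. Cells lodge there with no need for adhesion, and most remain for days. Losses might run from a tenth to a half. If only 50 cells reached the bottom, we had three doublings, and the answer is two days.

That loss range is far too uncertain to plug in, so measure your denominator. Count about ten dispenses of stirred suspension. Put labeled cells in several spare wells, and at your chosen time zero, focus all the way from the rim to the floor. A handsome spheroid tells you nothing about what sits above it. Subtract the cells outside the aggregate from those delivered to get N₀, and confirm it by counting nuclei in a few early aggregates.

Now use doubling time = t × ln 2 / ln(N/N₀), where N is the final count and t is the elapsed time. Until you have seen clear walls, 100 is only the largest that N₀ could be.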